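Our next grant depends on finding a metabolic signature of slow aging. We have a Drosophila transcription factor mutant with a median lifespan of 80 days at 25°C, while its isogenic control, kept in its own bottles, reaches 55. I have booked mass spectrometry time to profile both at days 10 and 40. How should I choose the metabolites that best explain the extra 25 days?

A list drawn up now could label the difference between sick and healthy flies as slow aging. Eighty days is within reach of a normal wild type, and 55 does not establish a healthy control. Nora virus often inhabits stocks without obvious signs and may produce false extensions of about 30–60%. Its titre tends to be high in older flies, so your day 40 contrast is especially exposed.

Postpone the booking and run RT-qPCR on both stocks, using flies three weeks or older with a positive control and a host reference gene. Should either test positive, immerse eggs of both in 3% bleach for three minutes, then in distilled water twice for one minute. Recolonize with the same cultured commensals, avoiding food soiled by untested flies. Allow two generations or more and test again. Because infection can return, handle these lines separately and check aged siblings of every profiled batch.

The evidence on Nora's effect is correlational, so repeat survival in three independent cohorts beside another wild type. If the gap closes, there is no extension to explain. Otherwise, profile the clean flies and prioritize changes that genetic rescue reverses.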